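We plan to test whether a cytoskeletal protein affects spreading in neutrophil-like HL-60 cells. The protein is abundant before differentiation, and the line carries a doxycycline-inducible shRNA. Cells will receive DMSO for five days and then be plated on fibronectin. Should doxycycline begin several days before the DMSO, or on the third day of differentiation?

The later schedule leaves only a short gap between blocking synthesis and measuring function. A stable protein can outlast such a gap, especially in cells that are ceasing to divide and dilute it. Normal spreading might then wrongly clear the gene.

Drosophila lamellocytes, immune cells that form in about two days, pose a similar problem. Their RNAi is best driven by Tep4-Gal4, a progenitor driver that stays active in them and is stronger there than the late marker driver atilla-Gal4. Its head start probably helps, but this is unproven, so for HL-60 cells it is only a lead.

Begin doxycycline early, maintain it throughout, and blot for the protein on the assay day. Check that differentiation remains normal. Choose a positive control established in the mature cell itself: in lamellocytes, frl, Rac2 or Cdc42 RNAi serves, whereas WAVE or Arp2/3 RNAi deforms only their relatives, the plasmatocytes.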